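The larval escape assay is meant to show whether young fruit flies reject contaminated food. I read that they crawl off yeast paste laced with Erwinia bacteria on a nutrient plate, yet stay put on plain agarose, probably because unfed bacteria produce no warning cue.

My other reading concerns mouse B cells changing antibody class. A few hours without serum lowers switching to IgE even with every deliberate stimulus present, since serum's glucocorticoid hormones have gone too. The mechanisms differ, but each time something treated as background turns out to support the response.

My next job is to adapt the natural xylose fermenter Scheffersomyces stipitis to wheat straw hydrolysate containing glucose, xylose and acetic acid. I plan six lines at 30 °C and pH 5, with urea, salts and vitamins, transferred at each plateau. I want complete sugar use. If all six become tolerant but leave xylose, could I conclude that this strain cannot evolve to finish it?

All six would share one minimal recipe, and whatever it lacks would cap them all alike. My salts could be the plain agarose, and tolerance would tell me little about the sugar that comes after glucose. In xylose-engineered yeast on sulfite liquor, mineral-fed lines can stop short of xylose, which probably keeps it from being selected. I can only suspect this in my species, but I would risk underrating the strain.

I have no identified ingredient to restore, as the immunologists do, and enriching only the final assay would not make up for lost selection. So four lines will get 10 g/L yeast extract throughout, and two will stay on minerals. All will restart at OD600 0.1 or less, and I will measure xylose at each transfer. If nutrition is limiting, the enriched lines should plateau higher and leave less. Afterwards I will screen isolates from every line in concentrated urea-mineral hydrolysate, choosing on residual xylose and biomass before lag.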